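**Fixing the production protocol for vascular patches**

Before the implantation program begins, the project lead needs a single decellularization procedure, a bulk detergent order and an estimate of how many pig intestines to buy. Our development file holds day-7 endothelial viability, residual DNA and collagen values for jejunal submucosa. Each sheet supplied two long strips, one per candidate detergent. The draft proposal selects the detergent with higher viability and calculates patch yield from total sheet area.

Complete these steps before approving either purchase.

1. **Establish which tissue each detergent received.** Examine photographs and retained material for smooth and wrinkled regions. They lie alongside each other, so long strips may contain different ones. Smooth tissue can have an advantage of around forty viability points, enough to put an inferior detergent into production. Similar DNA and collagen values offer no protection.

2. **Suspend the selection if detergent followed side.** The recorded gap then mixes tissue and treatment effects. More pigs cut the same way will not separate them. Do not subtract an assumed regional effect, because its size rests on too little evidence.

3. **Prepare a fair comparison.** Remove the serosa from new sheets, photograph them and cut where the texture changes. Label by appearance, since position relative to the mesentery is not an established guide. Log thickness and native DNA as support. Randomly distribute each animal's smooth pieces between both detergents, and do likewise with its wrinkled pieces.

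4. **Wait at least seven days after seeding.** An early leader may fall behind.

5. **Choose from differences within regions.** Compute A − B per pig and region, then the means and confidence intervals across pigs. Merge regions only when those differences agree. Look for consistency among animals and support from spreading or tube formation before ordering detergent.

6. **Specify the tissue as well.** Compare regions under the chosen detergent to decide whether both are acceptable. Test each mechanically along and across the gut, because a detergent may stiffen only one.

7. **Base the tissue order on acceptable material.** Divide the patches required by the usable patches per intestine and round up. If only smooth tissue qualifies, using total area will leave production short.

8. **State what remains untested.** These results select a candidate in culture. Its performance as an implant still has to be established.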